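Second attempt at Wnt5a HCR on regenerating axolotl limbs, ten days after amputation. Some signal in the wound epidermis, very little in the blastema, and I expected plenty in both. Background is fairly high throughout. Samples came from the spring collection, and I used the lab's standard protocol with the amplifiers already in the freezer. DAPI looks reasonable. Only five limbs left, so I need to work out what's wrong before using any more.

I'd suspect poor penetration if these are whole mounts, with background hiding weak signal. Cryosection one limb and compare Wnt5a, a proven probe such as Prrx1, hairpins alone and untreated tissue on neighboring slides.

- If both probes now work, it was penetration, so stay with sections.
- If untreated tissue glows, it's autofluorescence, possibly including your epidermal signal. Bleach before hybridizing and use 647.
- If hairpins alone add background, replace them, snap-cool each separately and wash longer.
- If only Wnt5a fails, check that its initiator matches the amplifier, then add probe pairs or try RNAscope.
- If both fail, storage may have degraded the RNA, which DAPI won't reveal. Include freshly fixed larval tissue to separate this from bad reagents.

Keep the other four limbs frozen until the controls work.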